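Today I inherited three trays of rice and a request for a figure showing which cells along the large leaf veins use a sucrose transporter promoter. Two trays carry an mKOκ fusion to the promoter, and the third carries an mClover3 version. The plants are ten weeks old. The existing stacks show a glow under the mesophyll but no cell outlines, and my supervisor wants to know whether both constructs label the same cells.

First I must split the samples by protein, because mClover3 needs scraping plus three hours of fixation to withstand ClearSee. My mKOκ needs just 1.5 hours, as tdTomato or mTurquoise2 would. One short fix for everything could erase green cells and make the constructs seem to disagree. At least I have no mNeonGreen, which even scraping or fixing overnight would not adequately save.

I will scrape the mClover3 blades two or three times on the wet adaxial side. Both sets then go, as 5 mm segments, into freshly prepared 4% formaldehyde with 0.1% Silwet L-77. They stay under vacuum at room temperature for their respective times, with five opening cycles and another each quarter hour. After two PBS rinses of a minute apiece, I will clear them with gentle rocking for up to four weeks, renewing the ClearSee every other day.

The support for these timings is thin. I will pilot one leaf per construct, plus wild type, checking shallow cells live, fixed and cleared at unchanged settings and depth.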